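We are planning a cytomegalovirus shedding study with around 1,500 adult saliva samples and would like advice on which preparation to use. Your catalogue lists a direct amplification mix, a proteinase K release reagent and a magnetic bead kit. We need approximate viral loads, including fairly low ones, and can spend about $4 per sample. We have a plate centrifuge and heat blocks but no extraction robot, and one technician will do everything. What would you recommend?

I'd use the proteinase K release reagent, provided you can accept detection down to roughly 1,000 copies/mL, with reliable quantification starting several times higher. Digestion makes viscous saliva more uniform, and the method suits your budget and staffing. Direct amplification is more vulnerable to inhibition, which distorts low loads.

If loads of a few hundred copies/mL matter, as they can in healthy adults, choose beads. Extracting 200 µL into 50 µL puts about eight times more saliva into each reaction. You would need a plate magnet and about two hours per plate, and the total with PCR may exceed $4.

I would proceed as follows:

1. Collect saliva at least 30 minutes after food or drink, and freeze two aliquots at minus 80°C. Avoid preservatives unless they are compatible with the reagent.
2. Pilot release against beads on about 40 samples, including weak positives, plus dilutions of whole virus in negative saliva. Switch to beads if release misses loads you care about.
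3. Follow the reagent instructions. Typical conditions are 50 µL of saliva with an equal volume of reagent, 56°C for 30 minutes, then 95°C for 10 minutes. Complete heating matters because surviving protease destroys the polymerase.
4. Cool and spin the plates before unsealing, then use 5 µL of supernatant in a 25 µL probe qPCR. Multiplex a spiked internal control to reveal inhibition.
5. Include blanks and a low positive on every plate, with standards prepared in negative saliva. Calibrate against the WHO CMV standard if you want IU/mL.
6. Retest inhibited samples after bead extraction, and repeat weak positives in duplicate. Record detections below the quantification limit as such.

Expect about 19 plates before repeats, or four to six weeks of work. Price in tips, seals and controls, and reserve around 15% for retesting. Use wide-bore tips for raw saliva, and handle it in a biosafety cabinet until it has been heated.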